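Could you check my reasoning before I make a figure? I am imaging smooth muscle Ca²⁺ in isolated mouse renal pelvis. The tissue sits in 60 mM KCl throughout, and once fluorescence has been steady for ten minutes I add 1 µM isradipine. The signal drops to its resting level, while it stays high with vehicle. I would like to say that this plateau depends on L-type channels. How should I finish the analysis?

A hasty reading of isradipine block can credit L-type channels with work done by T-type channels. That risk arises with spontaneous pelvic waves, which call for several dihydropyridines across concentrations and a selective T-type blocker. Your tissue, however, stays in high potassium. Sustained depolarisation inactivates T-type channels and strengthens dihydropyridine block of L-type channels, so your interpretation holds.

Go ahead with the ordinary analysis. Subtract resting fluorescence, express the remaining signal as a percentage of the predrug plateau, and compare animal averages with vehicle. Report that the potassium-evoked plateau is L-type dependent.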